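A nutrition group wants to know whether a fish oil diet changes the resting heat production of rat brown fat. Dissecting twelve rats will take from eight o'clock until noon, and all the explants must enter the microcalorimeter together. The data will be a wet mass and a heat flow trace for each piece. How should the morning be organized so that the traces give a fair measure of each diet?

Most people would first collect the pieces on ice to slow their rundown. To see why that can fail, consider what a trace contains:

Measured power = blank + mass × q × r.

Here q is the basal power per gram of fresh tissue, and r is the fraction retained after waiting. Subtracting the blank and dividing by mass leaves q × r, so you recover q only if r is near one.

In mouse brown fat, ice can bring r down to about one half, even with the preservation buffer BIOPS and subsequent rewarming. Nothing guarantees that both diet groups would lose the same fraction. Isoproterenol cannot certify the baseline either, since stimulated output survives chilling. In DMEM at 37 °C, however, r stays near one for up to six hours. The procedure follows from this.

1. Warm high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C.
2. Dissect the diet groups alternately, starting with the piece size used for mice, roughly 4–22 mg.
3. Immerse each piece at once, and keep it at 37 °C for six hours at most.
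4. Weigh it and load it into assay DMEM. For a 200 µL fill, use 200 µL of medium less 1 µL per mg of tissue, so that oxygen availability is comparable.
5. Add any agonist, seal, and equilibrate for about 45 minutes.
6. Subtract medium-only blanks and calculate heat per gram over one shared window, before the cumulative curves flatten.

The supporting evidence is limited and comes from mice, so estimate r in rats first. Run pieces held warm for your longest wait beside comparable, freshly cut pieces. Divide held by fresh basal heat per gram, and proceed if the confidence interval excludes losses large enough to matter to the diet comparison.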